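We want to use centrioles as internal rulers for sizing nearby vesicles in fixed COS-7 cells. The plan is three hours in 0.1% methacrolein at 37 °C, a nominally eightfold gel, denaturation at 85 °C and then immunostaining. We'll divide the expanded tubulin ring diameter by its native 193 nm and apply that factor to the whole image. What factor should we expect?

**Best answer:** Your ruler first goes through a prolonged treatment chosen without trying less. It's tempting to expect a plateau from such steps, but many have a summit, with excess undoing the gain. Bifidobacteria, for instance, can reach lower densities on abundant milk oligosaccharide than on a moderate supply, though the reason is unknown.

Here the abundant input is anchoring time, and what suffers is the expansion of dense structures, probably through overfixation. Expect a factor near five in your eightfold gel. Any vesicle that does follow the gel would then be reported about 60% too large.

Centrioles expand best after just 7–10 minutes of this methacrolein treatment. They fall roughly 15% short of that size at 20 minutes and a third short at three hours, while three minutes is too brief. Anchor for eight minutes, drain, and give three five-minute PBS washes before gelation. Then average about 20 end-on rings, and verify that their factor matches the measured swelling of the gel before applying it to vesicles.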